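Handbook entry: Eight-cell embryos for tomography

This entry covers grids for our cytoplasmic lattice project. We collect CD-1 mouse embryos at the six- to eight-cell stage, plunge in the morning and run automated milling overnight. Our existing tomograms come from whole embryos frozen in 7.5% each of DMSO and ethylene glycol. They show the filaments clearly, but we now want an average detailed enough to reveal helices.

Dissociate the embryos and freeze the blastomeres in 2.33% DMSO plus 2.33% ethylene glycol. A 35 µm cell needs only about a third of the dose for an 80 µm embryo. Keeping the old recipe gives good-looking ice but reduces contrast between protein and solvent, so particles align less accurately.

Aim to plunge within ten minutes of starting dissociation.

1. Dissolve the zona in acidic Tyrode's solution for about 10 seconds. Wash five times in KSOM to remove the acid.
2. Loosen cell contacts in PBS with 0.5% trypsin and 1 mM EDTA at 37°C for no more than 2 minutes.
3. Clear the enzyme with five brief washes in PBS containing 4% BSA and 0.5 mM EDTA. Separate the cells there with a 50 µm pipette.
4. Load cryoprotectant gradually in KSOM, with 3 minutes at 1.75% of each agent and 3 minutes at 2.33% of each. Stopping at 1.75% leaves vitrification incomplete.
5. Transfer cells in 2–3 µL of the final solution to glow-discharged 200-mesh gold R2/2 grids. Spread them out, because close neighbours are hardest to vitrify.
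6. Blot away surplus liquid for about 6 seconds at 25°C and 95% humidity, then plunge into ethane.

Whenever the freezer or cell size changes, try higher and lower doses and retain the lowest that reliably yields vitreous lamellae. Oocytes, zygotes and larger blastomeres may need more.

How much resolution the lower dose alone buys is unknown. Compare contrast at equal thickness and defocus, and plot 1/d² against ln N for resolution d and particle count N. The slope is 2/B, and smaller B is better.

To check for damage, confirm that reaggregated cells form blastocysts and that the average agrees with an intact-cell map. If contacts matter, leave embryos whole and extend step 4 with 3.5% each for 6 minutes, then 7.5% each for 3 minutes.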